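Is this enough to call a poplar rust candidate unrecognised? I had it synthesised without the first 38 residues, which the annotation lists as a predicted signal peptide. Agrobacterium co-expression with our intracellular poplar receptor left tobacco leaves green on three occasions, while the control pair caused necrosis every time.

No. That prediction is unusually long, and cutting even a few residues too far can abolish recognition. Obtain the complete spliced coding sequence. Test it beside your current construct and versions lacking 20, 26 and 32 residues, each given a start codon. You need the truncations because some effectors fail at full length. Use the same vector, with and without the receptor. Repeatable, receptor-dependent necrosis from any version supports recognition. Nobody knows how often predictions mislead in this way, so check before discarding your candidate.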